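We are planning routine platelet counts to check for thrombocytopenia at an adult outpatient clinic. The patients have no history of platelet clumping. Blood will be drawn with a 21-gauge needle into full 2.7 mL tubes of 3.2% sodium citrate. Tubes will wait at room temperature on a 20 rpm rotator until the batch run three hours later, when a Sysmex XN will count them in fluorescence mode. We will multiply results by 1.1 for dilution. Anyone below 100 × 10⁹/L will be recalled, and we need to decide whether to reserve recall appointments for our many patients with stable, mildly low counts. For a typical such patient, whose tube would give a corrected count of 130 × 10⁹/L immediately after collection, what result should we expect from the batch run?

The simple expectation is 130 × 10⁹/L again, since platelets survive well beyond three hours and the factor of 1.1 corrects for the citrate volume. That holds only if they remain separate, countable particles.

Collection is an unlikely source of trouble, because a 21-gauge needle and a full tube limit shear and give the proper anticoagulant ratio. Dilution cannot cause a further fall, as it is already included in the starting value. Fluorescence counting distinguishes platelets well from red cell fragments, but cannot count the individual members of an aggregate.

The wait is harder to dismiss. Citrate leaves enough ionized calcium for platelets to aggregate, which is why it is used for platelet function testing, whereas EDTA largely prevents that process. Counts in citrated blood tend to drift downward even in resting tubes. Rotation might seem protective because it prevents settling, but it also keeps platelets colliding, and small amounts of ADP released from blood cells can promote aggregation. Three hours of rotation at room temperature is therefore likely to increase the loss.

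The absence of a clumping history offers little reassurance. It argues against antibody-mediated pseudothrombocytopenia, but this aggregation can occur with normal platelets.

The margin is small, since crossing the threshold takes a loss of just over (130 − 100)/130, or about 23%. A loss of 20 to 40% is plausible, although that is a judgement rather than a measured value for this rotator. It would give between 130 × 0.8 = 104 and 130 × 0.6 = 78.

The best estimate is roughly 90 × 10⁹/L, so a typical such patient is at real risk of a spurious recall. Confidence is high in a fall but only moderate that it will cross 100. Rather than reserving appointments for these patients, the clinic should collect routine counts in EDTA, where a result near 130 is expected at three hours.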